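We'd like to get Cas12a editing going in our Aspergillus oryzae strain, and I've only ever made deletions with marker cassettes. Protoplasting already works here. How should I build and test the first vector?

I'd build a single AMA1 plasmid carrying LbCas12a and one crRNA, and test it on a spore colour gene. AMA1 replicates without integrating and is readily lost off selection, so you can reuse the marker. Starting from a published Aspergillus vector, such as the Mortensen lab's Cas12a system, will save work.

- Use fungal codon-optimised LbCas12a with a nuclear localisation signal, under a tef1 promoter.
- Select with pyrG if your strain is auxotrophic. Otherwise use ptrA with 0.1 µg/mL pyrithiamine in thiamine-free Czapek-Dox, checking sensitivity first.
- Express the guide from a fungal U3 or U6 promoter, with a 20 to 23 nt spacer between two LbCas12a direct repeats, or keep your backbone's tRNA processing arrangement.
- Choose targets immediately 3′ of a TTTV PAM, leaving the PAM out of the spacer. Check them against your own strain, which may differ from RIB40.

For the test, make two or three vectors targeting early exons of wA, whose disruption gives white conidia. Transform 2 to 5 µg of each by your usual method, alongside no-guide and no-DNA controls, and allow four to seven days at 30 °C. Score colour, then amplify and sequence about 800 bp around the site from eight to twelve colonies. A missing band can mean a large deletion.

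Far fewer colonies with a guide often means cutting is working but killing cells, which a repair donor can help. Plenty of green colonies with every guide points to expression or guide processing.

For real deletions, cotransform 1 to 2 µg of donor made from your usual 1 kb flanks joined without a marker, ensuring it lacks the target site. A ku70 or ligD mutant makes precise repair much more frequent, but screening more colonies can suffice in wild type.

Purify through two rounds of single-spore isolation, because the conidia are multinucleate and can hide unedited nuclei. Then passage without selection, adding uridine and uracil for pyrG, and confirm plasmid loss.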